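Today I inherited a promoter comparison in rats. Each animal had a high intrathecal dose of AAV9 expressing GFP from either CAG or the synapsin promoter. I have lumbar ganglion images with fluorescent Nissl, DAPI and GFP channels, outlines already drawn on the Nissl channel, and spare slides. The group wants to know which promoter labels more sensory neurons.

Above all, I need to look for green neurons lying outside those outlines. In mice, heavy AAV9-GFP expression can come with loss of Nissl staining. If rats behave similarly, the stronger promoter could lose the most positives from its count. I don't know that they do, so I'll measure it.

With the files coded and GFP unsaturated, I'll add each missed cell that has a neuron's size and shape and a clear nucleus. Doubtful profiles get their own tally. Identically processed, untransduced rat ganglia will supply a single positivity cutoff. For every rat, I'll add the recovered positives to both numerator and denominator, and show the original percentage alongside, since this adjustment rests on reasoning alone.

A promoter could also look respectable while its neurons are dying. I'll stain neighboring slides with hematoxylin and eosin and grade them blind, from normal through extra mononuclear cells to satellite cell nodules replacing neurons. Wherever I see lesions, my percentage describes survivors only. If the tissue is healthy and I recover almost nothing, the existing outlines will do.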